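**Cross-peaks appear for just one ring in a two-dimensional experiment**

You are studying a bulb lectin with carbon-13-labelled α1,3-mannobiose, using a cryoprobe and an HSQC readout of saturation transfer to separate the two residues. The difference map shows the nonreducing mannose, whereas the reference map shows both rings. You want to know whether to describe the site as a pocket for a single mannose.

First compare the parent with methyl α-mannoside and α1,6-mannobiose, keeping concentrations and settings identical. A proton readout allows unlabelled compounds. If all three bind, one mannose suffices. If only the parent responds at that concentration, the adjoining residue and linkage are probably required.

The carbon dimension reduces overlap but still cannot show hydroxyl hydrogen bonds. A ring lacking even its linkage cross-peak may contribute something approaching a third of the interface, enough to decide whether binding is detectable. Evidence on how often is sparse, so verify your assignment by competition.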